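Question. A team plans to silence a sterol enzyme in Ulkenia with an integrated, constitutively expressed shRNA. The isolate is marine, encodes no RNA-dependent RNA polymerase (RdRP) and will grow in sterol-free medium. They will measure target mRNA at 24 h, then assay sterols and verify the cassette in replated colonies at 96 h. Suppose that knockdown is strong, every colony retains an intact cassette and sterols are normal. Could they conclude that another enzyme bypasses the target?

Model answer. Takeover by cells that have lost the cassette is the obvious concern, but the replated colonies exclude it.

What remains is an assumption that suppression seen on the first day still holds on the fourth. Living systems often rebound under unbroken pressure, probably by adapting. Candida yeast kept in fluconazole and cyclosporin A, for example, declines for a day and then regrows by the third, for reasons unknown.

The early mRNA value is like that first colony count. If the transcript subsequently recovers, the original enzyme could make all the sterol, and the team would be hunting a bypass that need not exist.

There is a close precedent. Integrated shRNAs in Schizochytrium silence less well late in culture, even from promoters whose native transcripts remain constant. Lack of amplification by RdRP is a possible cause, and the gain of about 20% at 96 h from adding one serves as a tentative discount on early knockdown. That figure cannot be assumed for Ulkenia, where fading itself needs checking.

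The team should leave the bypass question open and measure target mRNA at 24, 60 and 96 h in three independent transformants, each against a parent of the same age. Recovery would undermine their inference, whereas deep knockdown throughout would make a bypass worth testing.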